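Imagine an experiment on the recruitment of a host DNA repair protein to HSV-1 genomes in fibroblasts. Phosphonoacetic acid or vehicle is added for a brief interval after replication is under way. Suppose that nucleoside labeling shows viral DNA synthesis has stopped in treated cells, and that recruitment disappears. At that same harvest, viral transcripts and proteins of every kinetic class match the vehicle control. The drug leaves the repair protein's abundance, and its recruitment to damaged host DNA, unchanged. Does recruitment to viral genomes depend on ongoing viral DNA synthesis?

**1. When does losing a host response under a polymerase inhibitor give the wrong impression?**

The risk arises when the inhibitor also reduces viral expression. A block maintained from the start of infection leaves fewer templates and inactive late promoters, so the cell encounters much less viral RNA. Host tRNA induction in HSV-1-infected fibroblasts disappears under such blocks, most likely for want of enough viral expression, even though a nonreplicating ICP4 mutant induces it well. In that kind of experiment, a second type of nonreplicating virus and a comparison of viral RNA are needed before claiming dependence.

**2. Which fact decides whether that concern applies here?**

Viral transcripts and proteins are unchanged at the moment recruitment is lost. The cells have their usual supply of viral products, both in total and in each class, so reduced expression cannot explain the loss. The brief treatment has separated DNA synthesis from expression. An ICP4 mutant would make the comparison less clean, since it would introduce deficiencies in early and late proteins that these cells do not have.

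**3. How should the analysis proceed, and what is the conclusion?**

Use the standard comparison of drug with vehicle. First, document the halt in synthesis with the nucleoside labeling, which suits a short treatment because previously made genomes remain in the cell. Second, score the repair protein at viral genomes with the same imaging settings and thresholds in both groups, preferably blind to treatment. Third, estimate the difference across independent infections. Fourth, present the viral RNA and protein measurements beside that result, together with the controls showing that the repair protein is still present and able to reach damaged host DNA.

With the results supposed here, conclude that recruitment at this stage of infection depends on ongoing viral DNA synthesis.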